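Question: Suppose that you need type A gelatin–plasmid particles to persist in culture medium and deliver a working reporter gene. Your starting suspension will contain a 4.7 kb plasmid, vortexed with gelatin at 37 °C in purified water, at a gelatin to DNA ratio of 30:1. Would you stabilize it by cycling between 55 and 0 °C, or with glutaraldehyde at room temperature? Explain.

Model answer: The first option heats a polymer past its unfolding temperature, and polymers that assemble while unfolded may pack poorly. Indeed, gelatin that first meets plasmid at 55 °C can form particles over twice the usual size, possibly because its helices have melted.

That penalty, however, concerns temperature during mixing. These complexes will already have formed at 37 °C, and heating them afterwards is known to stabilize them at this ratio, probably by gelling them. Glutaraldehyde would introduce a risk of binding the DNA covalently.

I would choose ordinary thermal cycling, with four rounds of 30 minutes at 55 °C and 5 minutes at 0 °C. Protection is partial, but several times more particles should survive four hours in medium, with no chemical crosslinking needed.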